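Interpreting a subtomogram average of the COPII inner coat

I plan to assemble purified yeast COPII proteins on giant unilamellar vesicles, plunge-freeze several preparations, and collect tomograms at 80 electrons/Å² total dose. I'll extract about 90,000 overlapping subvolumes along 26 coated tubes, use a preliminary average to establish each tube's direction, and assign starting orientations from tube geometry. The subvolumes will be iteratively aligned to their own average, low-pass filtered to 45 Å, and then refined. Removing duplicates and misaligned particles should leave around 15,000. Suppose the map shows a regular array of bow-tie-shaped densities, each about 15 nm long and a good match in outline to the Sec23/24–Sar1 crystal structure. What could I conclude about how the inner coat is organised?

The obvious reading is that Sec23/24–Sar1 units pack into an ordered lattice on the tube membrane, with each bow tie representing one heterotrimer.

Iterative alignment can build apparent structure from noise, so could the array be an echo of the reference? That danger is greatest when an external template is imposed or weak, fine detail drives the alignment. Here the reference comes from the data, starting orientations come from tube geometry, and the 45 Å filter restricts the initial alignment to coarse features, where a protein coat gives real signal. Removing duplicates prevents the same patch from being counted repeatedly. Most importantly, the crystal structure never entered the alignment, and noise has no reason to reproduce its distinctive outline and 15 nm length.

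The straightforward interpretation therefore holds. You could conclude that the inner coat forms a regular, at least locally ordered array on these reconstituted tubes, and use the fitted structure to describe the spacing and orientation of its subunits, though not their atomic contacts.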